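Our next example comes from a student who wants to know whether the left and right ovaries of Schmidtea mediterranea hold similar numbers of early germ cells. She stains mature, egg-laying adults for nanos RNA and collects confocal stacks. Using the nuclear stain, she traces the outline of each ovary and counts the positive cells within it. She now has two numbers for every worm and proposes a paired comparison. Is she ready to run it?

She is. Recall that nanos overcounts female germ cells in new hatchlings, where many positive cells beside the brain lack piwi-1 and are probably somatic. In those animals you would require both markers. But she is counting inside adult ovaries, where the large majority of nanos-positive cells are germ cells, and her outlines leave out the yolk progenitors elsewhere on the ventral side. Her numbers need no correction. She should subtract right from left for each worm and report the mean difference with its confidence interval.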